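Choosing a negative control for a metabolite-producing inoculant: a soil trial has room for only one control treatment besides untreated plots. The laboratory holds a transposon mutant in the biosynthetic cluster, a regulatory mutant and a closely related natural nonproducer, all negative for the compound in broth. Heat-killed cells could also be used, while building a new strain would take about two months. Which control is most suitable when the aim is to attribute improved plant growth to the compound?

Use the transposon mutant, provided it derives from your inoculant strain. It is the closest thing you have to the same living organism lacking only the compound. A regulatory mutant usually changes other metabolites and traits, the natural nonproducer differs in many genes, and heat-killed cells neither colonize nor metabolize.

Before the trial, sequence the mutant to confirm a single insertion, ideally in a core biosynthetic gene, with no worrying secondary mutations. A late block can leave active intermediates, but an early one may be bypassed if roots or neighbors supply the missing intermediate, hiding a real effect. If a stable intermediate lies after the block, feed it in culture and assay for the compound to see whether bypass is possible. Effects on downstream genes matter mainly if those genes do something beyond making the compound. Then compare the mutant with the parent for root colonization in a two- or three-week pot test using the trial soil. Assay the rhizosphere for the compound if you can, because absence in broth doesn't guarantee absence on roots.

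Apply both strains at the same viable dose in the same carrier, randomize within blocks, and measure their populations during the trial. If the parent improves growth more at similar populations, you have good evidence for the compound's role. A complemented mutant can strengthen that later in pots without taking up a field treatment. Equal benefit is inconclusive if bypass remains possible.

The two months for a clean in-frame deletion are worthwhile only if the mutant has a different parent, extra insertions, residual production or an unrelated fitness defect. If bypass causes that production, delete a step after the intermediate.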